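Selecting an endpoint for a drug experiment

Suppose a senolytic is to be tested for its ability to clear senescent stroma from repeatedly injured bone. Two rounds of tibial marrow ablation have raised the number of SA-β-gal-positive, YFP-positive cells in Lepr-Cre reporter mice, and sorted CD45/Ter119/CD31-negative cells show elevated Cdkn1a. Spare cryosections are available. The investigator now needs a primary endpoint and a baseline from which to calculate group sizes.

Base the calculation on SA-β-gal-positive stromal cells divided by all stromal cells in each mouse. Obtain this by co-staining spare sections for perilipin and LepR, counting only perilipin-negative, LepR-positive reporter cells as stroma. Score adipocytes separately. They accumulate after repeated injury, inherit YFP, and can carry most of the staining, so a drug that merely reduced fat could appear to clear senescent stroma. Cdkn1a cannot validate the pooled count, because the sorted mixture lacks most adipocytes. Evidence for this pattern is limited, so check whether your stromal rate exceeds that of controls before dosing.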